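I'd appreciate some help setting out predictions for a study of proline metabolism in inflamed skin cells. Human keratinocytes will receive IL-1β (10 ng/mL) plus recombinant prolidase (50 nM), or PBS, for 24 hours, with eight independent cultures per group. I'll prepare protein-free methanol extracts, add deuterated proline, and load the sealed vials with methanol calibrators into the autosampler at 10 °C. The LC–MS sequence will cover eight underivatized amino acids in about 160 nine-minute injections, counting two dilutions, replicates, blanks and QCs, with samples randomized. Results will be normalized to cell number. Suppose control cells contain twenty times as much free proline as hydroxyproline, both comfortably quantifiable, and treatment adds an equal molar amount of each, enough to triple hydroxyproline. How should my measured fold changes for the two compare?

I'll set control hydroxyproline at one unit and proline at twenty. Tripling hydroxyproline adds two units, so proline goes from twenty to twenty-two. Could the handling distort that?

The sequence lasts 160 times nine minutes, or 24 hours, so I wonder about changes in the vials. Both amino acids are stable for that long at 10 °C, and methanol precipitation removes the enzymes, including added prolidase, that could keep releasing them. Methanol won't appreciably esterify them without acid, and vial surfaces should take up little at comfortably quantifiable levels.

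Methanol also evaporates, particularly through pierced septa. But the vials are sealed and cooled, and the deuterated proline concentrates along with both analytes, preserving their ratios to it. Its carbon-bound label shouldn't exchange under these conditions. Residual drift would have to approach 10% between groups to erase the proline change, which is unlikely with randomized order.

Then I consider what else reaches the detector. Leucine and isoleucine share hydroxyproline's nominal mass, and residual PBS can suppress early peaks in a way deuterated proline may not track. Ordinary chromatographic separation handles the former, while similar suppression in both groups largely cancels in a fold change. Given that hydroxyproline is comfortably quantifiable, neither should dominate.

I'd therefore predict about 3-fold for hydroxyproline and 1.1-fold for proline. The 10% proline rise may be hard to distinguish from culture and cell-counting variation with eight cultures, so I'd also report the absolute increases per cell, which should be equal within error.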